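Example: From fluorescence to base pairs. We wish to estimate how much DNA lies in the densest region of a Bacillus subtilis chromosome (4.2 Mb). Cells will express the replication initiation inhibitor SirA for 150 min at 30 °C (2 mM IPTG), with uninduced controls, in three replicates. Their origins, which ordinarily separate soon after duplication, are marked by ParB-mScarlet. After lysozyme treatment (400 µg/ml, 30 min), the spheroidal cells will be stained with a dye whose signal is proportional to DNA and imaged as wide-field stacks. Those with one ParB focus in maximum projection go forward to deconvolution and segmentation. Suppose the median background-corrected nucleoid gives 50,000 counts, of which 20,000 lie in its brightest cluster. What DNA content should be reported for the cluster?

Your conversion depends on each selected nucleoid holding one genome, so it helps to follow a cell through the procedure. As SirA accumulates, it stops DnaA from starting new rounds, while existing forks keep moving. At 30 °C, 150 minutes should allow most to finish, and continued division leaves many cells with one complete chromosome.

Could a cell with extra copies still show one focus? Its origins would have to sit within a few hundred nanometres of each other or overlap in projection. Since they ordinarily separate soon after duplication, and new duplication has long been suppressed, this should be uncommon. Rounding could occasionally bring two together, but such cells would need to make up a large share of your selection to move the median appreciably. Those with two complete chromosomes would also appear near twice the usual total intensity.

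The cell then spends 30 minutes losing its wall. If IPTG is washed out, initiation could eventually resume, but SirA must first decay or be diluted, and any origins that duplicate and separate exclude the cell. One caught just after initiation has added little DNA. Keeping IPTG present covers this small risk. Wall loss does let the chromosome rearrange, so the cluster you measure belongs to the spheroidal state.

With signal proportional to DNA, the cluster holds 20,000/50,000, or 40%, of 4.2 Mb. Report about 1.7 Mb in the brightest cluster of lysozyme-treated, single-chromosome cells, calculating the fraction per cell and giving its spread and your segmentation rule.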